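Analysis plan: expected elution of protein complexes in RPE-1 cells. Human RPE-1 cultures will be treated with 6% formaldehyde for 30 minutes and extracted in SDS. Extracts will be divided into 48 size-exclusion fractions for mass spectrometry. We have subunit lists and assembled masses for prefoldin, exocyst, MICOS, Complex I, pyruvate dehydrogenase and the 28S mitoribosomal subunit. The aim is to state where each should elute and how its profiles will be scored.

In SDS, a protein elutes with only those partners to which it is covalently attached. Assembled mass is therefore a useful guide only after crosslinking has been established in the relevant compartment, and heavy fixation can fail for complexes in or facing the mitochondrial matrix.

We predict late, monomer-sized peaks for 28S proteins and most Complex I proteins. Prefoldin, exocyst and the inner-membrane MICOS complex should remain assembled. Pyruvate dehydrogenase, a matrix enzyme, is classed as at risk. That classification is tentative, because the pattern is known for few complexes and its cause has not been measured directly.

1. We will check fixation by compartment. An immunoblot titration should show tubulin mostly above dimer size and GAPDH mostly at or below tetramer size. Both are cytosolic, so we will also probe MICOS, 28S and Complex I subunits. MICOS will not count as evidence for the matrix.
2. We will extract in 4% SDS at no more than 37 °C and separate in 0.2% SDS on a 1,000 Å column, covering roughly 8 kDa to 2 MDa. Standards will run under the same conditions. Reversal at 95 °C will follow fractionation.
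3. We will divide each peak's apparent mass by its monomer mass. Ratios near one across a complex will flag dissociation. Void peaks and ratios of about two or less will be excluded from interaction prediction.
4. We will report each complex's median pairwise Pearson correlation beside its peak position, since free subunits of similar size also correlate well.
5. We will separate an unfixed native extract in parallel. Complexes intact there but monomeric after fixation and SDS will be scored as probably insufficiently crosslinked and analyzed from the native profiles.

Any work with other formaldehyde concentrations or NHS-diazirine reagents will be exploratory, as neither is known to restore these complexes.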